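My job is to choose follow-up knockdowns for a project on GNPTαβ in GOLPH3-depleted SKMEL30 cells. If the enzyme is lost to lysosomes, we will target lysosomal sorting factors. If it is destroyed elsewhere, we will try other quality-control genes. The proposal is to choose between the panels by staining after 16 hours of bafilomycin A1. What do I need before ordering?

The whole order depends on that stain, and it could point me the wrong way. In SKMEL30 cells lacking LYSET, long bafilomycin leaves GNPTαβ staining in the Golgi. I have no numbers for that, or assurance that it carries over to GOLPH3 depletion, but I can't use Golgi signal to dismiss lysosomes.

I'll tag the endogenous C terminus and take long exposures of untreated control and depleted lysates. Extra small bands would probably mean digestion somewhere. To place it, I'll blot isolated lysosomes for precursor, mature enzyme and fragments.

A faint result could simply mean efficient digestion, so I also need cultures given E64d, leupeptin and pepstatin A for 24 hours, for both fractionation and microscopy. I'll stain these beside untreated and bafilomycin samples, with Golgi and lysosomal markers and a GNPTαβ knockout for background.

If protease inhibitors reveal lysosomal staining, or depletion adds lysosomal enzyme or fragments in either arm, I'll order the sorting panel whatever bafilomycin shows. Failing both, I'll keep both panels under consideration.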